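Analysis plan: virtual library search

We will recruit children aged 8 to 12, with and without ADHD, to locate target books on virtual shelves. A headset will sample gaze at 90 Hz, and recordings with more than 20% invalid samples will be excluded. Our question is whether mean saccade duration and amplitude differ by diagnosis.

In such tasks, adjusting for unequal sample loss can make a saccade difference inconclusive, even when all recordings pass exclusion and most lose about 1% or less. We will therefore compare loss between groups. If it differs, even because of ADHD itself, we will report group estimates and confidence intervals with and without each child's percent invalid samples as a continuous covariate. Adjustment serves as a sensitivity analysis, since neither fit is known to be more accurate. If a difference shrinks substantially or becomes inconclusive, we will report it as entangled with tracking quality, without declaring it an artifact.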